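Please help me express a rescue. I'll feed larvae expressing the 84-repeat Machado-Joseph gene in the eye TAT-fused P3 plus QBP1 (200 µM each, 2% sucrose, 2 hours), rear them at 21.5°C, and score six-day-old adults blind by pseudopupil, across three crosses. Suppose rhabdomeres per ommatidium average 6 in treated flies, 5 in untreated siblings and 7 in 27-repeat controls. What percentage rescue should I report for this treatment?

I first ask what the pseudopupil actually shows. It reveals rhabdomeres intact and aligned enough to guide light, normally seven per ommatidium because R7 lies above R8. Your 27-repeat controls therefore sit at the healthy value, and the disease deficit is two. A disordered rhabdomere can disappear from view while its cell survives, so I would describe the result as preservation of visible rhabdomeres. That affects the wording but leaves the arithmetic alone.

Then I wonder what I would see if P3 and QBP1 did nothing. Could TAT itself, or the sucrose feeding, give the extra rhabdomere? A two-hour sugar meal is unlikely to prevent half of this degeneration, and I see no strong reason for a short delivery tag to do so either. TAT-fused scrambled peptides at the same total concentration would test that, and you would need them to credit the specific sequences. Your question concerns the treatment as administered, however, and any contribution from the tag is part of that effect.

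I would report 50% rescue, calculated as (6 − 5)/(7 − 5) × 100. You could write that combined TAT-P3 and TAT-QBP1 treatment prevented half of the rhabdomere loss in six-day-old adults, raising the mean from 5 to 6, against 7 in controls. Give those means alongside the percentage, with the uncertainty across your three crosses.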